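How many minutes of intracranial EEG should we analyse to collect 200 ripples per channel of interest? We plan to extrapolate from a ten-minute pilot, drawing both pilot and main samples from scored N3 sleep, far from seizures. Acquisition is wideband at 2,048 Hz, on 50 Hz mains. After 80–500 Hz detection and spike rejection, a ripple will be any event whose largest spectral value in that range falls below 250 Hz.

Most people would ask whether rates change with sleep stage, but you are holding the stage constant. Your extrapolation depends more on a definition in which the frequency search stops exactly where the detection band does. Transient oscillations smear across frequencies, so strong ones lying beyond a boundary get detected too, and a search that can't cross the boundary must place them inside.

Here, gamma bursts at around 70 Hz will survive spike rejection and be counted as ripples. The pilot rate will be too high, and you will schedule too little data. If a quarter of your supposed ripples were gamma, you would stop at 150 real ones believing you had 200. The proportion varies with patient and detector, so no fixed allowance will do.

Being detected at 80–500 Hz doesn't put an event's frequency there, so classify the pilot before doing the arithmetic. For each event, run a Stockwell transform on one second of unfiltered EEG and find the peak between 60 and 500 Hz at the time of the envelope maximum. Count peaks under 80 Hz separately as gamma, and only those from 80 to under 250 Hz as ripples. Divide 200 by that corrected rate per minute in your slowest channel of interest, add a margin for counting noise, and classify the main sample the same way.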